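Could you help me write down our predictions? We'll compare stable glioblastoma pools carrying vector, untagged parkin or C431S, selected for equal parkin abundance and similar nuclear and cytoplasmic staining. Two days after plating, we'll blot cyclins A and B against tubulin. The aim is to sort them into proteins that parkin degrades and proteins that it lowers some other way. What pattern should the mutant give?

Most people would first fear that the mutant is poorly expressed, but your pools are matched for abundance. What remains is that one altered residue does all the sorting, with no measurement of the functions it should retain. Different activities can rest on the same structure, and when they collapse together, the experimenter sees only evidence for the one deliberately removed. In phospholipase D1, an alanine intended merely to prevent phosphorylation reportedly leaves the enzyme inactive even at rest. The reason is unknown, but the effect is to overrate phosphorylation.

Your plan assumes that parkin without ligase activity still represses transcription. However, C431S impairs repression of both cyclin mRNAs. Expect both bands to stay near vector levels, which would put both proteins in your degradation column, even though cyclin A appears to be controlled transcriptionally.

To get distinguishable predictions, use wild-type parkin bearing an N-terminal nuclear export signal. Look for nuclear depletion by microscopy and fractionation, without expecting total exclusion. This fusion can be much scarcer than wild type, so match expression again. Then run qPCR beside every blot. Both transcripts should escape repression, cyclin A protein should return, and cyclin B protein should remain low. Follow up cyclin A with promoter occupancy, and confirm cyclin B degradation through ubiquitination or half-life measurements.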